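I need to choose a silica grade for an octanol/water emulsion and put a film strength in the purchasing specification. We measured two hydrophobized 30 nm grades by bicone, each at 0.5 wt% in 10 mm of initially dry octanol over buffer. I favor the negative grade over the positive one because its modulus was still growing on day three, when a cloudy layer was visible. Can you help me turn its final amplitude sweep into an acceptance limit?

Please do not base a limit on that sweep yet, because it could reward the batches that settle most. Octanol takes up water, which appears to let charged silica aggregate. The aggregates can collect on an interface that repels them, and the bicone reports their resistance as film strength. Either grade could carry sediment by day three.

Work through the decision in this order.

1. Find out how each grade tolerates water. Hold it for three days in dry, partly wet and saturated octanol, and in dry octanol above buffer. Copy the cell's material and oil depth, and measure haze and the concentration remaining suspended over time. A presaturated rheometer run is no substitute, since earlier contact with water may bring settling forward.

2. Size the deposit. The number of monolayers is roughly ΔcH/(0.6ρd), where Δc is the decrease in mass concentration, H is oil depth, and ρ and d are particle density and diameter. At your loading, a 10% loss would represent about 100 layers.

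3. Where water promotes settling, use dried oil and complete all film measurements before appreciable material accumulates. Exclude sweeps taken on sediment from the specification.

4. Establish whether either grade adsorbs. Run pendant drops at several pH values with a particle-free reference, using the positive grade as your likely positive control. Reduced tension points to adsorption after impurities are eliminated, although steady tension cannot rule out a sparse population.

5. If the negative grade leaves tension unchanged, classify its cloudy, continually stiffening layer as probable sediment with no evidence of spontaneous adsorption. Set no film strength from it.

6. Choose the grade by making emulsions with your actual mixing process and comparing their stability. Vigorous mixing can overcome the charge barrier, so the negative grade may still perform well.

The settling explanation has only indirect support from one silica/octanol system. Take any time limit in your specification from your own standing samples.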